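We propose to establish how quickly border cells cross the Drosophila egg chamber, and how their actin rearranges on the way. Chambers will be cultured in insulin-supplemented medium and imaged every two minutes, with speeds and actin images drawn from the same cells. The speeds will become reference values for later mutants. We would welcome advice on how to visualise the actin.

Your reference values will all come from cells in which a sensor occupies the structure doing the work. Sensors can alter what they report without obvious sickness. Strongly expressed slow calcium indicators, for example, make certain mouse hippocampal neurons more excitable, causing seizures that early and final checks miss.

An actin binder could likewise restrain your cells, leaving every mutant judged against a depressed standard. I cannot say that it will in the ovary, but there is a close precedent. In pupal fat body cells with Lsp2-Gal4, Utrophin-GFP slows migration and visibly distorts actin, while GMA-GFP changes speed without those distortions. LifeAct-GFP causes no significant change and is preferred there.

Please pilot LifeAct-GFP and an alternative, since the ranking may differ in your tissue. Drive nuclear mCherry alone and with each candidate, and compare nuclear speeds at one stage and frame interval, treating chambers as replicates. Require both a small speed bias and normal actin dynamics. Attractive images or previous use in border cells would not satisfy me.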